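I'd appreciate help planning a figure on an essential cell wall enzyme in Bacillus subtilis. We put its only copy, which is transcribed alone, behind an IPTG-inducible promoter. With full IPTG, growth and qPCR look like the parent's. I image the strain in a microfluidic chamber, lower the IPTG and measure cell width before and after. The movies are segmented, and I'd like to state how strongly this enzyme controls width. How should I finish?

Your full-IPTG cells already run this gene from a foreign promoter. They could be abnormally wide or narrow in the first frame, whatever growth and qPCR show, and your movies would reveal only the further change. Withdrawing an inducer has the same blind spot as adding a repressor. Above all, you need the parent's width.

1. Make an add-back by placing the gene, with its own promoter and terminator, at a neutral locus such as amyE in the depletion strain.

2. Choose a low IPTG concentration that reduces the transcript but leaves growth largely intact, so that you are not measuring dying cells.

3. Image parent, depletion strain and add-back in the same sessions, at full and low IPTG. Use independent cultures as your replicates.

4. Let W be the parent's width at full IPTG, U the depletion strain's at full IPTG, and R its width at low IPTG. If the switch alters the parent, divide R by the parent's low-to-full ratio. Show the starting effect U/W, the depletion effect R/U and their product, the total effect R/W.

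5. Examine U/W before the others. If its confidence interval stays within a margin around 1 that you consider negligible, your before-and-after analysis stands. If U is abnormal and the add-back restores it, the enzyme affects width even if depletion adds little, because the defect may be near its ceiling. If rescue fails, look for another mutation, a construct effect or a defective add-back.

6. Confirm with a separately made transformant. Heat or wall stress at full IPTG may also uncover impairment.

Your strain may prove fine, but only the measurement can tell you. Until then, claim only that lowering IPTG changes this strain's width by R/U. Residual expression means that even R/W may understate complete loss.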